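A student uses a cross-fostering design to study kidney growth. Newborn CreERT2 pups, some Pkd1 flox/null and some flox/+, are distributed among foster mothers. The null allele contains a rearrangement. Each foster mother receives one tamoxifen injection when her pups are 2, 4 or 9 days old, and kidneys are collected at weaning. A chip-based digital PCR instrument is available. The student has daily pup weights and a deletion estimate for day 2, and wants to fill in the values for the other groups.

The detail that matters is that a single dose reaches the pups through milk at three different ages, one beyond the first week.

**1. Can the weights supply the missing values?**

No. Measured Pkd1 deletion can slide from around a quarter of alleles on day 2 to under a tenth a few days later, and to about 1% in week two. Scaling for growth can overshoot tenfold. These rough levels rest on little evidence, and the cause is unknown. The student should pilot each day at the intended dose and measure Pkd1 itself, since a Rosa26 reporter may behave differently.

**2. How should the first measurements be made?**

Take Cre-positive flox/+ pups, because the rearranged null can distort copy counts. Sample several foster litters per age, as litters can differ greatly. Run duplex digital PCR with one amplicon within the floxed segment and another outside it, at about 100 ng per 25 µL, adapted to the chip's loading range. Calculate percent deletion as 200 × (1 − R/R0), with R the inside/outside ratio and R0 its wild-type value.

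Include day 2 and uninduced samples, and set the detection limit from undeleted controls. A ratio standard deviation of 0.02 corresponds to four percentage points of deletion. Report anything within that noise as an upper bound that assumes no excised DNA remains.

**3. What else is needed before the groups can be compared?**

Every age needs confirmation with a calibrated recombined-junction assay. Excised DNA can persist as circles that the inside amplicon scores as undeleted, and whether this bias changes with age is untested. Junction counting also suits day 9, where the student should plan for 1% or less. At 1%, 100 ng holds about 170 deleted copies, so pool chips until at least 100 positives give roughly 10% counting error. A milder phenotype can be attributed to developmental stage only after deletion proves comparable.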